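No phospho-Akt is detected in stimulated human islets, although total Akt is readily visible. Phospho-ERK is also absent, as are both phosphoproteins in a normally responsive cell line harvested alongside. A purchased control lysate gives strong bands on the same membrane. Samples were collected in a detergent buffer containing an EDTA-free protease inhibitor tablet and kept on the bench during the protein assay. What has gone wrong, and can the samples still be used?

The proteins were almost certainly dephosphorylated after lysis. A protease inhibitor tablet does not block phosphatases, which stay active in mild detergent, especially at room temperature. That explains losing both signals in both sample types, while the purchased control shows that transfer and detection worked.

The lysates remain usable for total proteins, but not for phosphorylation, and adding inhibitors now won't restore it. Any unlysed, snap-frozen pellets or aliquots boiled immediately in SDS are worth running.

For the repeat, I would make these changes:

- Add a phosphatase inhibitor cocktail just before use, or use 50 mM sodium fluoride, 10 mM beta-glycerophosphate, 5 mM sodium pyrophosphate and 1 mM activated orthovanadate. Keep the protease inhibitors.
- Stop stimulation with ice-cold PBS, lyse immediately, clear at 4 °C, and keep the tubes on ice throughout the protein assay.
- Heat in sample buffer at 95 °C for 5 minutes the same day, and store aliquots at minus 80 °C.

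Before spending more islets, stimulate the cell line and compare the old buffer, the supplemented buffer and direct lysis in hot SDS sample buffer. If only hot SDS preserves the signal, use it for the islets, loading matched islet numbers and normalizing to total Akt and ERK. If all three are blank, check the stimulant.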